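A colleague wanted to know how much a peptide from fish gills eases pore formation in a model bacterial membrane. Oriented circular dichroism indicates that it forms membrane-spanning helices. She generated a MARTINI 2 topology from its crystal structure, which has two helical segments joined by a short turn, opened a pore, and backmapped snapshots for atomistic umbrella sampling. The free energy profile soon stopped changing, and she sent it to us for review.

We recommend repeating the preparation with every residue assigned as helical. The assignment should describe the peptide inside the pore, and her spectra are the better guide to that state.

Copying the turn removed helical dihedral restraints, leaving a hinge that lets peptides enter the pore folded into a U. These shapes support the pore poorly and can need microseconds to straighten. They therefore survive backmapping and short atomistic windows, potentially adding tens of kJ/mol to a perfectly steady profile.

With the new topology, she should hold the initial defect open for 5 µs so that peptides can line it, widen it in 500 ns stages, and equilibrate each window for 500 ns. She should count spanning and U-shaped peptides before and after backmapping. The unrestrained atomistic peptide can still regain its kink.

Support for this choice comes from one peptide and one force-field pairing, and other laboratories report mixed results. She can test it by making the same counts in her original run and reporting that profile separately.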